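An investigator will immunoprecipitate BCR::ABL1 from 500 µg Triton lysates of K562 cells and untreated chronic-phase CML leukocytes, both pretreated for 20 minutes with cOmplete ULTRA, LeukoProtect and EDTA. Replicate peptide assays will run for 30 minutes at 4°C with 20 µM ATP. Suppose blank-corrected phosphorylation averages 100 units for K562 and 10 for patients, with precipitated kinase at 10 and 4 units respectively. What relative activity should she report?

The two precipitates contain different amounts of enzyme, so she needs to compare activity per unit of kinase. K562 gives 100 divided by 10, or 10, and the patient material gives 10 divided by 4, or 2.5. The raw tenfold gap therefore combines 2.5-fold less recovered kinase with fourfold lower activity per unit.

The main thing I would question is whether preparation makes the patient enzyme read low. Chronic-phase leukocytes are rich in maturing granulocytes, whose granule proteases can destroy BCR::ABL1 rapidly on detergent lysis, and K562 cells carry much less of that burden. However, she is applying a broad inhibitor combination before lysis, which addresses that problem at the right moment, and she is normalising to the kinase actually recovered. Simple loss of protein is thus already accounted for. To create the remaining gap, about three-quarters of the measured patient kinase would have to be inactivated while still being counted. Provided she quantifies the full-length band, nothing here suggests that. Nor does being a primary cell inherently make a washed, isolated kinase less active. Mixing the two cell types before lysis would be a simple check if a reviewer asks.

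The cold assay and 20 µM ATP will limit the absolute rate, but both samples share those conditions, and slow turnover makes substrate exhaustion less likely. The EDTA should be removed when the beads are washed into magnesium-containing assay buffer.

She should report that patient BCR::ABL1 has about 25% of the specific activity of the K562 enzyme under these assay conditions, or fourfold lower activity per unit of precipitated kinase. The 10% figure can accompany it as recovered activity per 500 µg of lysate. She should describe this as a comparison of patient leukocytes with K562, since one blast-crisis cell line cannot establish that disease stage causes the difference.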